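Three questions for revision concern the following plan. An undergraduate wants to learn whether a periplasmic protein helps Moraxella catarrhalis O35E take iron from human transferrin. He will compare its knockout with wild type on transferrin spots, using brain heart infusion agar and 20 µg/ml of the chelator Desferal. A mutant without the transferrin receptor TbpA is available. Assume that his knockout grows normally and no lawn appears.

Does normal growth rule out a role?

No. Under these conditions, even O35E lacking TbpA grows like wild type, despite the clear background.

How should he choose his plates?

He should use concentrations where the receptor mutant fails and wild type thrives, which here means 30–50 µg/ml Desferal.

Would 50 alone be enough?

No, because it can make an accessory gene look essential. O35E lacking the iron transporter CopB fails at 40–50 but grows weakly at 30. He should test his knockout at both 30 and 50, alongside wild type and the receptor mutant.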